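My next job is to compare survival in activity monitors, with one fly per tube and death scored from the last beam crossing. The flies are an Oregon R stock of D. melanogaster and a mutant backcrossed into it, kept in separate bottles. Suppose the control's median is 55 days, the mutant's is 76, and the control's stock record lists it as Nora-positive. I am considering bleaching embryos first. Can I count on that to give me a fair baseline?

My first instinct is another monitor run, but an infected control would die early again and flatter the mutant. More backcrossing wouldn't help either.

So yes, I should bleach. It restores lifespan in Nora-positive stocks, whether the culprit is that virus, as seems likely, or an accompanying microbe. I'll give embryos of both stocks 3 minutes in 3% bleach and two 1-minute distilled water rinses. Then I'll rerun them beside unbleached flies, checking aged descendants of both by RT-qPCR. I'll pursue the gene only if its advantage survives cleaning.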